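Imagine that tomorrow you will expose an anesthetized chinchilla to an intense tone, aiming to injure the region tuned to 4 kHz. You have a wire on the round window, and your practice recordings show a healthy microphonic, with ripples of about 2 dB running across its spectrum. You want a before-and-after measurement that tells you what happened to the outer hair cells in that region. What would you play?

Many of you will suggest a 4-kHz probe, plus a louder tone just beside it to saturate those cells. Subtract the two-tone response from the probe-alone response, keeping amplitude and phase, and you have their contribution.

But picture each cell's current as an arrow. At the traveling-wave peak, the arrows point all around the clock, and their sum is about 18 dB below the total. Even that little sum can explain your ripples.

So hold the saturating tone at 4 kHz and 55 dB SPL, and lower the probe to 1.9 kHz at 30 dB SPL. Its wave passes through our region with the arrows almost parallel. Now the same subtraction, at the probe frequency, should leave something nearer 8 dB down, needing a tenth of the averaging. Which place have you measured? You have measured the 4-kHz place, because the saturating tone does the selecting.

With a probe this low, watch for steep phase slopes that suggest nerve activity. And since the evidence is modest, check your answer against compound action potential thresholds.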